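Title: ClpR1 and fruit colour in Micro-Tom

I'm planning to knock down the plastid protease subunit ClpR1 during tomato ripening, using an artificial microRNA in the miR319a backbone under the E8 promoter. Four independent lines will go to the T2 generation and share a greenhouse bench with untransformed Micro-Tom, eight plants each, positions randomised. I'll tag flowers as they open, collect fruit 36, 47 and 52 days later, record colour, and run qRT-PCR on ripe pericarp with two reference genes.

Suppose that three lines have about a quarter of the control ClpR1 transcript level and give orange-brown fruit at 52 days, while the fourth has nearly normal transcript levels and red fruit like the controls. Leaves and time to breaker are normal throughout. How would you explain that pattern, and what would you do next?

Colour follows the degree of knockdown: three independent lines have low ClpR1 and abnormal fruit, while the line with nearly normal transcript ripens red. Normal leaves fit the ripening-specific promoter, and normal time to breaker argues against the fruit simply being younger.

Could transformation or the construct itself be responsible? Insertion damage and tissue-culture changes would differ between lines, so they are very unlikely to give the same colour and the same transcript drop three times. The fourth line also went through transformation and carries the E8 construct, yet is red. It may express little microRNA, so it is a weaker control for precursor expression, but a generic precursor effect would have to both lower your chosen target about fourfold and produce a plastid defect that fits that target. Intended silencing explains both far more simply.

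ClpR1 is a non-catalytic subunit of the Clp protease core, which helps remodel plastid proteins as chloroplasts become chromoplasts. Reducing it would plausibly leave that conversion incomplete. Retained chlorophyll over red and orange carotenoids would look brown, and a shift from lycopene towards β-carotene could add to the orange, although colour alone cannot give you the pigment composition.

Next, measure chlorophylls and individual carotenoids by HPLC in all four lines and controls, matching fruit by days after breaker. Examine pericarp plastids by electron microscopy for persistent thylakoids and altered carotenoid storage structures. Then use immunoblots or proteomics to measure ClpR1 and see whether candidate substrates such as DXS and phytoene synthase accumulate. Keep some fruit beyond 52 days to distinguish slow colour development from a lasting change.

The pattern is best explained by ClpR1 knockdown impairing normal fruit colour development, most likely through defective chromoplast differentiation, with the fourth line being an ineffective silencer that serves as a useful transgenic control.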